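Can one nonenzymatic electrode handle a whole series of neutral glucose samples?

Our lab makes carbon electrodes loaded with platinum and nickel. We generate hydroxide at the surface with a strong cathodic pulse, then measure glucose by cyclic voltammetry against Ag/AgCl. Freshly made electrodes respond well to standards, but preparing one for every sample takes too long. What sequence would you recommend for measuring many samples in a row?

The usual instinct is to borrow platinum's oxidative cleanup, or to assume that the cathodic pulse resets everything. Neither is a safe bet. Nickel is your glucose catalyst, and holding it at just 0 to +0.2 V makes reuse worse. With the pulse alone, the response declines and later samples read low. The likely culprit is gluconate, which sticks to oxidized nickel and lets go at mildly negative potentials.

Use this sequence in still solution, running it five times in fresh buffer before calibration:

1. Apply −0.9 V for 20 s.
2. Scan at once from 0 to +0.8 V and back at 50 mV/s.
3. Stay in that solution and hold −0.2 V for 60 s.
4. Put in the next solution.

Step 3 matters most, and it must precede the next strong pulse. The evidence for its exact settings is narrow, and strongly anodic cleaning remains untested here. Repeat your highest standard on separate electrodes with no hold and with holds around −0.2 V, then pick the steadiest. Watch raw currents, since peak ratios can conceal lost activity, and finish by checking blanks and spike recovery.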